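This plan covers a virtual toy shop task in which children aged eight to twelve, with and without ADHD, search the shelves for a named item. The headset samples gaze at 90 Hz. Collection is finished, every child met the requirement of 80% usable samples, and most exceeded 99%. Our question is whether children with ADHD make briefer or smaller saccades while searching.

We will compute each child's percentage of invalid samples during search and fit `outcome ~ group + age + sex` with and without `percent_invalid` as a continuous term. Both group estimates and the loss slope will be reported with confidence intervals.

Meeting the requirement is insufficient, because even rare gaps can truncate saccades more often in one group. We will adjust even if ADHD restlessness causes the gaps, since truncation remains a recording error. Provided the groups overlap in loss, a surviving difference counts as robust to it. Otherwise, we will report that diagnosis and tracking quality cannot be disentangled.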